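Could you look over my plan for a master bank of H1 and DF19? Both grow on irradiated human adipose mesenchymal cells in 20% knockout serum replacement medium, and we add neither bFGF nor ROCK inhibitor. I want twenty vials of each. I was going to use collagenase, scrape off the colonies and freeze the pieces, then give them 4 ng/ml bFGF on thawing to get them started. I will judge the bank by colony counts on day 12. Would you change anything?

What stands out is that your lines already grow on adipose mesenchymal feeders without extra bFGF. Kept that way, both give more colonies from frozen Accutase single cells than from scraped collagenase pieces, even in medium with no ROCK inhibitor. The reason has yet to be worked out, but the gain is established, so the harvest is the first thing to change.

Drop the bFGF boost as well. The closer you get to 4 ng/ml, the fewer colonies the thawed single cells produce.

Here is what I would do:

1. Check both lines for pluripotency markers and karyotype, and arrange to repeat this on recovered cells. Look for trisomy 12 in DF19, which can arise over long culture on these feeders whether or not bFGF is present.
2. Keep the source wells in their current medium until harvest.
3. Use Accutase, as the supplier describes, to obtain single cells.
4. Freeze each well in one vial. Make some spares of DF19, which comes back less readily.
5. Thaw onto fresh mesenchymal feeders and feed without added bFGF right through to your day 12 count.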